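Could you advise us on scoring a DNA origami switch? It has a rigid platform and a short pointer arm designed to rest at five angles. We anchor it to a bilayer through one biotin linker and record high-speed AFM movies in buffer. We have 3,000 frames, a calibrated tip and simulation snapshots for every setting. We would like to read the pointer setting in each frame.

Your platform can swivel between scan lines, so static templates may match its jagged border instead of the pointer, despite tip calibration.

Render your snapshots one line at a time, independently perturbing the starting position, tilt and rotation for each line. Make the jitter generous enough to cover your roughest frames. Train a network on these images to return both the setting and the clean image. Only after classification, fit that setting's structure to the denoised frame for orientation.

Treat this as unproven for origami, and check it on distorted images from withheld trajectories.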